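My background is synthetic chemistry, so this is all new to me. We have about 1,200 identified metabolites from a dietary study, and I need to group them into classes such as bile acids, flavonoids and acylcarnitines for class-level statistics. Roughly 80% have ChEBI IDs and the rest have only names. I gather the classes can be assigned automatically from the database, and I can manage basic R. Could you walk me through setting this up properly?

Yes. ChEBI is a hierarchy, so you can collect each compound's ancestors and ask whether your chosen class is among them.

1. Download chebi.obo from the ChEBI site and record its release. Install the R package ontologyIndex, then load the file with `onto <- get_ontology("chebi.obo", propagate_relationships = "is_a", extract_tags = "everything")`. Following only is_a keeps the classification structural, whereas "has functional parent" would pull in derivatives.

2. Format your IDs as "CHEBI:12345" and check them against `onto$id`. Missing ones are often secondary IDs, which you can translate using `onto$alt_id`.

3. Run the name-only compounds through RefMet or MetaboAnalyst's ID converter, and review the matches by eye. Ask your facility for InChIKeys too. Don't assign a specific isomer when the measurement only supports something like "C18:1 carnitine", although you can still assign its class manually.

4. Choose perhaps 20 to 40 classes before looking at the results, and note their IDs from the ChEBI website. Read the definitions, since similar names can differ in scope.

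5. For each class, `df$chebi %in% get_descendants(onto, class_ids)` gives a true or false membership column. The main trap is charge state: cholic acid and cholate have separate entries in different branches. Include the corresponding anion or zwitterion classes in `class_ids`, and check that glycine and taurine conjugates are captured.

6. Test familiar compounds, such as cholic acid, taurocholate, quercetin and palmitoylcarnitine. Then review each class and the unassigned compounds, keeping manual corrections in a separate file.

Compounds can belong to several classes, which is fine for enrichment tests. If you need exactly one class each, or ChEBI leaves many gaps, put all 1,200 names through RefMet and use its simpler hierarchy. ClassyFire is useful when you have structures but no database entry.

For statistics, I'd use limma's camera on log intensities, because it allows for correlation within classes. Keep classes with at least five measured members, use your measured metabolites as the background, and report false discovery rates.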